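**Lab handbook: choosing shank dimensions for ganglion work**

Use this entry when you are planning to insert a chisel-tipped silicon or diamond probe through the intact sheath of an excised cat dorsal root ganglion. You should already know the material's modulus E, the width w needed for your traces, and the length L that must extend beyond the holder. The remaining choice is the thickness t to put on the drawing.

Size the shank as though its tip were free to move sideways, and then allow about a threefold force margin.

1. **Estimate the penetration force F.** Start at 10–30 mN for shanks 65 µm wide and 15–50 µm thick. Lean higher for thicker ones, which need more force.
2. **Measure F with a shank too stiff to buckle.** One that bows reports its own limit instead of the sheath's.
3. **Calculate the buckling load P = π²EI/(KL)², using I = wt³/12 and K = 2.** The usual pinned-tip value of 0.7 passes thin shanks that often buckle or break here, even with severalfold margins. Expect to need about eight times the stiffness, or twice the thickness, for the same load.
4. **Increase t until P reaches at least about 3F.** Shanks this stiff enter reliably. For F = 25 mN, silicon 65 µm wide and 1.5 mm long needs about 42 µm.
5. **If that is too bulky, switch to a diamond T-section.** A rib adds stiffness with little material. At 1.5 mm long, specify an 11 × 65 µm plate with a 27.5 µm deep rib.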